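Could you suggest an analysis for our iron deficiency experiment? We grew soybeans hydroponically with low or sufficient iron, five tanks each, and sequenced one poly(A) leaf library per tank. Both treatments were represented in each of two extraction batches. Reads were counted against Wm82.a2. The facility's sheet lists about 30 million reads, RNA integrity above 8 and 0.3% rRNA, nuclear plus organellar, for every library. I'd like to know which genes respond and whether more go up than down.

A standard differential expression analysis will suit these data. The thing I consider first with Wm82.a2 is that it includes dozens of ribosomal DNA segments among its genes. When one treatment carries more residual rRNA, those models can appear as a block of hits and distort the balance you are asking about. Your libraries all contain 0.3% rRNA, which is low and even, so there is no difference to produce that block. Go ahead as follows.

1. Build a table of raw counts with one row per locus, so that splice variants do not inflate your totals. Keep genes with at least 10 reads in at least five libraries.

2. Load the counts into DESeq2 and use its default normalization. Do not supply RPKM values, because the model needs counts to estimate uncertainty.

3. Make a principal component plot from variance-stabilized values. Look for swapped labels, outlying tanks and separation by batch. Exclude a library only for an identifiable technical reason.

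4. Fit a model containing extraction batch and iron treatment, with sufficient iron as the reference level. Both treatments occur in each batch, so their effects can be separated. The tank is your unit of replication.

5. Apply thresholds chosen in advance. Adjusted P ≤0.05 and an absolute log2 fold change of at least 1 are reasonable. Check on an MA plot that most well-expressed genes sit near zero.

6. Count the higher and lower genes and report both totals with the thresholds. If one direction dominates, you can describe that as a feature of the leaf response at this sampling time.

7. Test each direction for functional enrichment, using all tested genes as the background. Check that familiar iron-responsive genes behave sensibly; ferritins, for example, generally fall when iron is scarce.

Include the facility's quality figures in your methods, along with the annotation and software versions.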